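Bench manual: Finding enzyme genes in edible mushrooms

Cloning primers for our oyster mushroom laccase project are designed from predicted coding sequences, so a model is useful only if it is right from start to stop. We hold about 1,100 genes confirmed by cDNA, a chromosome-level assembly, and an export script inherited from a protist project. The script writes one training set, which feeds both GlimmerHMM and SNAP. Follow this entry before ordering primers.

One inherited export means that both programs receive a flank length nobody chose for this fungus. An unsuitable length can undo the benefit of much curation for one finder while barely affecting another. The best values for mushrooms need measuring.

1. Separate a test chromosome and a tuning set from the training genes, because selection and assessment need independent data.
2. Run the script at 250, 500 and 1,000 bases per side. Verify the shifted exon positions and that every gene survives, or the comparison will be confounded.
3. Build all six models and run them over the chromosomes carrying tuning genes, as you would in real use.
4. Judge predictions only inside the tuning genes' coding spans, since the truth elsewhere is unknown.
5. Pick each finder's length by the fraction of genes predicted entirely correctly. Cloning needs whole genes, and exon scores can swing while whole-gene scores hardly move.
6. Resample the training genes to see whether the winners hold, then test once. Revisit the choice as curation grows, because larger sets can be more affected.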